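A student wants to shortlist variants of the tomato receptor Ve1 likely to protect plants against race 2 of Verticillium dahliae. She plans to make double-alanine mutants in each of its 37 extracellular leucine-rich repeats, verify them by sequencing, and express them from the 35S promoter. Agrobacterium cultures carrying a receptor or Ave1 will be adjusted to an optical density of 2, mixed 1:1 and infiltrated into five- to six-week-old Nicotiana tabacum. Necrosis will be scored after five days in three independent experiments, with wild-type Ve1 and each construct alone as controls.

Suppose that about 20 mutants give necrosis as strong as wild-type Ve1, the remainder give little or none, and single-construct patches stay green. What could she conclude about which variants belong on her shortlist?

The assay compares each mutant with wild-type Ve1 for its response to Ave1, whereas the shortlist concerns race 2. The question is whether the trigger in the leaf represents that pathogen. Ve1 protects against race 1 because those strains secrete Ave1, and race 2 escapes because it lacks the Ave1 gene. The assay therefore supplies the very ligand that would be missing during infection. Normalising to wild-type Ve1 cannot cancel this difference, since wild-type Ve1 itself gives full necrosis yet fails against race 2.

The roughly 20 active mutants have retained Ave1 responsiveness, and the green single-construct patches argue against autoactivity. An alanine substitution could conceivably create a new specificity, but that is unlikely and would go undetected here. The inactive mutants may be impaired in recognition, signalling, folding or accumulation, which protein blots would only partly distinguish.

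No variant can be shortlisted for race 2 from these results, and the active ones would most likely be as ineffective as wild-type Ve1. The experiment maps the regions needed for the Ave1 response and identifies candidates for retained race 1 resistance. A race 2 shortlist requires screening against effectors that those strains actually produce, followed by race 2 challenge of plants expressing the candidates, with wild-type Ve1 plants as susceptible controls.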